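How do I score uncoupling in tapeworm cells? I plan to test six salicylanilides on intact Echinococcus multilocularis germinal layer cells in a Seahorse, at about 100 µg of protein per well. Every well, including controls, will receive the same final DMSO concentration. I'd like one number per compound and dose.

Best answer: Solvent effects are the obvious worry, but your matched DMSO covers them.

The weak point is borrowing a score that treats drug-resistant activity as background. If the drug doesn't act in your system, you subtract the very activity you wanted. Here the usual score subtracts oxygen consumption left after rotenone plus antimycin A, so an unchanged trace would make working mitochondria look idle and leave you dividing by almost nothing.

Intact germinal layer cells can behave just that way, for unknown reasons, while still responding to FCCP. Their residual rate therefore can't be labelled non-mitochondrial. Only one laboratory has reported this, so compare the inhibitors with vehicle first, using stocks that work on mammalian cells.

If nothing changes, omit them and the subtraction. Give 1.5 µM oligomycin, then your compound, and calculate (after − before)/before across that last injection. Check that "before" sits well above cell-free background, and include FCCP wells. Confirm hits by a fall in fluorescence of the membrane potential dye TMRE.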